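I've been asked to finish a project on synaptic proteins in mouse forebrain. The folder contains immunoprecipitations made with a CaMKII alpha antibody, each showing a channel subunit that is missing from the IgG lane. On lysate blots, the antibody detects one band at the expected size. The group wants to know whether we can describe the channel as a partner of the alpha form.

What else could be on those beads? CaMKII beta is the obvious candidate. Selectivity after SDS treatment doesn't guarantee selectivity in native extract, and IgG only checks background sticking. I'll compare the antibody's target region across the family and probe all three fractions, input, IgG and IP, for alpha, beta and channel.

However, alpha and beta assemble into mixed holoenzymes, so even a perfect antibody should recover beta from normal brain. That makes alpha-knockout forebrain, processed identically, my priority. I have no good basis for guessing how often antibodies cross-capture, so I'll test ours.

If beta and channel stay in the knockout input but leave the precipitate, channel recovery depends on alpha, although that doesn't identify which subunit touches it. If both still exceed IgG, the antibody captures beta without alpha, and I must leave the isoform open. I'll compare beta across the inputs too, since extra beta in the mutant would inflate the effect.

In that case, my next step is separate pulldowns of tagged alpha and beta at matched expression.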